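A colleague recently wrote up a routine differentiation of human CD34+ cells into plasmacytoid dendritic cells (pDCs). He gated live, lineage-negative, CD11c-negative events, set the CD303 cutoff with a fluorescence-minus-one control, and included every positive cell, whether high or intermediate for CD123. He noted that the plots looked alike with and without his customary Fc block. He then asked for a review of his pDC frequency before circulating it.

Plots like these can arise when one antibody binds in two ways. It recognizes CD303 on CD123-high cells, while intermediate cells hold it nonspecifically, probably through CD64. Some conventional blockers barely affect the second interaction, so his unchanged plots do not establish specificity. His cutoff cannot establish it either, having been set without that antibody. The frequency could be several times too high.

The essential revision is to repeat the stain with purified human IgG and TruStain FcX together, alongside each alone and his original two conditions. He should use 2.5 µL of each in a final 50 µL, adjusting IgG by titration, and add antibodies directly after 15 minutes at room temperature. A cyanine tandem conjugate also calls for a tube with IgG plus monocyte blocker.

He should adopt whichever condition leaves the least intermediate signal without weakening CD123-high staining, then recalculate from the CD123-high, CD303-positive cells. Intermediate cells that lose their signal should be reported as CD303-negative. If no sample remains, he should call their staining unverified and possibly nonspecific.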